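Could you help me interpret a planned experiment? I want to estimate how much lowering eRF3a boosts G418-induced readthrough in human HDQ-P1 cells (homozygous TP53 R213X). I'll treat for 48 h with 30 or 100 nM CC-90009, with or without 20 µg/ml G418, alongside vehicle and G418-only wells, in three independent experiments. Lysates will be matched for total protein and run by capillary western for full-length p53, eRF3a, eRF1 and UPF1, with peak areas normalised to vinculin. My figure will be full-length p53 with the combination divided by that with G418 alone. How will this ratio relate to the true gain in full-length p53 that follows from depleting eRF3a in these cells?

The ratio should be a fair estimate of the gain in full-length p53 that eRF3a depletion gives on top of G418, at each dose and at 48 h. I would expect it to exceed one, probably by more at 100 nM unless depletion is already near its maximum at 30 nM.

Because you are lowering eRF3a with a drug, it is reasonable to ask whether other targets contribute. To distort the ratio, CC-90009 would have to act substantially on another protein controlling termination or p53 abundance at these same concentrations. That is unlikely, since it is a selective, cereblon-dependent eRF3a degrader and 30 to 100 nM is within its on-target range. The close paralogue eRF3b might also fall, but it does the same job and is usually the minor form in such cells.

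A drop in eRF1 would fit the intended mechanism, because eRF1 is stabilised by binding eRF3a. UPF1 also works with the termination complex, so a change there would not by itself imply a second target. Weaker termination can both increase readthrough at R213X and spare the transcript from nonsense-mediated decay. Both follow from losing eRF3a, so both belong in the protein gain you want to measure.

G418 is present at the same dose in the numerator and denominator, and matched protein with vinculin normalisation takes care of loading. Calculate the ratio within each experiment, then report the geometric mean and spread of the three for each dose, alongside the fraction of eRF3a remaining. The vehicle and CC-90009-only wells will show how much depletion achieves without G418.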